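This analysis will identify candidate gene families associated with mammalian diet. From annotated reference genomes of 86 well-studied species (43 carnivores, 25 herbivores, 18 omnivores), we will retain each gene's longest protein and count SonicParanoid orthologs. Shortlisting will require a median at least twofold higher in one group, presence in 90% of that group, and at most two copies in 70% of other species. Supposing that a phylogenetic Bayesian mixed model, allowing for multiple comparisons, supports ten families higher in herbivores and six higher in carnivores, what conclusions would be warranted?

Let's start with what ortholog counting needs: reasonably complete proteomes, recognisable sequence similarity and one entry per gene. Well-studied mammalian references suit it well, and keeping the longest protein stops us counting isoforms as copies.

Could poorer annotation in one diet group create the differences? We would need to lose about half a family's copies, consistently, across separate lineages sharing a diet. Reference annotations typically miss roughly a few percent of conserved genes. Tandem duplicates fare worse, so an individual hit could be affected, but group medians resist a few poor assemblies. A general deficit would also push hits one way, whereas we have ten in one direction and six in the other.

We might also worry that one large clade supplies the signal. The phylogenetic model addresses this by discounting resemblance among relatives, so ancestry alone is unlikely to explain the set.

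We can therefore report sixteen candidate families whose annotated copy numbers are associated with diet after allowing for phylogeny, ten higher in herbivores and six in carnivores. That does not establish dietary adaptation, or distinguish gains in one group from losses in another. The list is also not exhaustive, since our filter excludes subtle shifts and families that are large in every group.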